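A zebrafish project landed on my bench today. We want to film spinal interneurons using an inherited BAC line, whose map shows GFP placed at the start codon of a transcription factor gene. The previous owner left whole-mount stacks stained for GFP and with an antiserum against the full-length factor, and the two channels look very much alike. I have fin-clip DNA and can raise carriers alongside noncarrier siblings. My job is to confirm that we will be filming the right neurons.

I could count the double-labeled cells this afternoon, but what would make the channels alike even in a bad line? If the BAC kept the beginning of the coding sequence in frame with GFP, an antiserum against the whole protein might bind the reporter. I would be measuring GFP twice. The map only tells me what the builder intended.

So I will start with where the stain sits. In single planes from noncarriers, I expect nuclei. If carriers show antiserum signal running down green axons, I should suspect a fusion. I will also turn up the gain, since real nuclei could be much fainter, and skipping those without GFP would flatter the line.

The other essential check is the DNA. I will amplify from the 5′ untranslated region into GFP, sequence the product and translate it. With a full-length immunogen, any retained stretch is a candidate epitope.

A fusion does not automatically mean binding, so I would express it in cultured cells lacking the factor and see whether the antiserum stains them. Plain GFP and a well without anti-GFP would check for bleed-through and secondary cross-reactivity.

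If there are no shared epitopes and carriers stain like their siblings, I can simply count overlap. If the fusion stains, I need an independent marker for these interneurons. I would pair it with the antiserum in noncarriers and with GFP in stage-matched carriers. Composition is the double-positive count over all factor-positive cells, or over all green cells in carriers. Coverage is the double-positive count over all marker-positive cells. Both should agree between groups, including across a stage when native expression shifts.

That would support filming them as a population. To claim that each green neuron expresses the gene, I would want in situ probes against RNA that the transgene transcript lacks.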